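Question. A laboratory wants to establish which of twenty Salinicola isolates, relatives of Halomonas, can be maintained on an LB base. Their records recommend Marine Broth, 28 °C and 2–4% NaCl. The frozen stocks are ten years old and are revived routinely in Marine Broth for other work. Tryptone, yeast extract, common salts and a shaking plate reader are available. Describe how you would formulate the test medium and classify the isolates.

Model answer. The age of the stocks is the obvious concern, but their routine revival shows that they are viable.

More important is that the recommended conditions all come from one medium and are to be applied in another. What an organism needs of one ingredient can depend on the rest of the mixture. A test at the inherited concentration alone therefore cannot distinguish an unsuitable medium from a suitable one at the wrong setting.

Here the inherited setting is 2–4% NaCl. If the isolates need more in LB, copying it would undercount those able to use LB and suggest a false dependence on marine minerals. This happens in Halomonas, whose salt requirement changes with the base medium: about three quarters of low-salt failures grow once NaCl alone is raised to 8%. The mechanism is unknown, so in Salinicola this is a suspicion to check.

I would prepare 10 g tryptone and 5 g yeast extract per litre with 80 g total NaCl, alongside versions with 20 g and with each isolate's listed amount. I would incubate at 28 °C with Marine Broth controls, wait 14 days from frozen stock before scoring failure, and subculture positives in the same medium. Growth at 8% but not at the listed level would confirm the suspicion. Isolates that grow at any level should be recorded as using LB at that concentration. The rest stay in Marine Broth, with no nutrient requirement assigned unless adding that nutrient restores growth.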